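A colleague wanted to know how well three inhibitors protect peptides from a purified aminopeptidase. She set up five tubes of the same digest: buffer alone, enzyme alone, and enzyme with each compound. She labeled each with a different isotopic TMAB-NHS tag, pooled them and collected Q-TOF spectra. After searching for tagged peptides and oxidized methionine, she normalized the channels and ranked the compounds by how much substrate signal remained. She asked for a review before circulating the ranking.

The ranking should be recalculated without any peptide that contains Cys, Tyr or His. TMAB-NHS preparations can carry impurities that cyanylate the first residue and iodinate the other two, and each inhibitor was paired with a different preparation. Chemical loss in an inhibitor channel makes that compound look ineffective, while loss in the buffer channel makes digestion look less extensive everywhere. Her normalization scales all peptides together and cannot undo either error.

She should proceed in this order.

1. Search again, keeping TMAB on N-termini and Lys and variable Met oxidation, and allowing nontryptic ends. Add +125.897 and +251.793 Da on Tyr and His, and +24.995 Da on Cys. Her original search could not have found these products.

2. Check each match for one tag per free amine, a plausible charge, and major fragments mostly assigned to b or y ions.

3. Remove all sequences containing the three residues, whether their signals fall, rise or hold steady. The unmodified forms must go too, because they supply the material for side products that may never be detected. Roughly half of a tryptic digest may be removed.

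4. Calculate cleavage in each reaction as 1 − reaction intensity / buffer intensity. Compare inhibitors on retained peptides that the enzyme alone clearly cleaves, for example by at least 60%. Treat accumulating products separately.

5. Repeat with the tags reassigned. Real protection will stay with the compound.

6. Label equal portions of untreated digest with all five reagents, and compare the spread of ratios in the removed and retained groups.

Her present analysis cannot tell us whether these particular batches are affected. If the last check shows matching channels and negligible side products, she can bring the peptides back. Otherwise, she should describe protection of those peptides as untested and measure any that matter without labels.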